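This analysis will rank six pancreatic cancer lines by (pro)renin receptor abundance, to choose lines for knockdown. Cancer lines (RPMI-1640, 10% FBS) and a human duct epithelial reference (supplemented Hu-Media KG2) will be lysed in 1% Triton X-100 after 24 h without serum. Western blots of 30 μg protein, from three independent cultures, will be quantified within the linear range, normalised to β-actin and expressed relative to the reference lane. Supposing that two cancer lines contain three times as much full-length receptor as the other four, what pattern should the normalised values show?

Each value will be the full-length receptor band, at roughly 35–39 kDa, divided by β-actin in the same lane and then by the corresponding ratio in the reference lane. Triton X-100 extracts this single-pass membrane protein adequately, and within the linear range, three times as much receptor should give about three times the signal.

The duct epithelial reference is grown in a different medium, which could raise or lower its receptor level. That would matter for a claim that cancer cells overexpress the receptor relative to normal duct cells. Here, however, all six cancer values on a blot are divided by the same reference number. If the medium doubled the reference level, all six values would halve, and their order and ratios would stay the same. The lines actually being ranked share the same medium, serum withdrawal and lysis, so the reference medium cannot alter the choice.

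β-actin content varies somewhat between lines, but erasing the gap would take an approximately threefold excess in just the high-receptor lines. That is unlikely among epithelial cancer lines loaded at an equal 30 μg, and it would be obvious in the actin bands. Ordinary differences of a few tens of percent will only blur the size of the gap.

The three independent cultures will be summarised as a mean and spread for each line. Small differences within either group will not be treated as a meaningful order, since they will be comparable to blot-to-blot variation.

The normalised values should fall into two clear groups, with two lines about three times as high as the other four. For example, if the four lower lines sit near 1.5 times the reference, the upper two should sit near 4.5. Those two lines will be taken forward for knockdown.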